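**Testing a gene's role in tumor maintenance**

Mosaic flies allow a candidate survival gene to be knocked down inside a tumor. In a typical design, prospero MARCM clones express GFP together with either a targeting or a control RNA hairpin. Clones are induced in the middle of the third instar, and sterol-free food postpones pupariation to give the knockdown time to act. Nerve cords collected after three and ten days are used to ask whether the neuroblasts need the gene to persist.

Persistence must be judged with a marker independent of GAL4. Even without knockdown, such neuroblasts enter a quiescent-like state in about a week, and many lose GFP while continuing to stain for Miranda. Green counts can thus suggest regression in both genotypes, and a hairpin that merely changes labelling could appear to change survival.

Label whole cords for Miranda, GFP and DNA. In the Miranda channel, delimit every three-dimensional cluster of excess neuroblasts and count its members regardless of color. Omit normal neuroblasts, using their isolated positions in equally old, identically fed controls. Small size and extensions occur in both populations and cannot separate them.

For each hairpin and age, calculate f = GFP-positive cluster neuroblasts / total cluster neuroblasts. Never borrow f from another genotype. A lower f with a stable total indicates label loss. A total that falls more than the control's suggests a maintenance role, to be followed up with death and differentiation markers.

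This scoring is unconfirmed by lineage tracing and misses clones without excess neuroblasts. Check it against young, fully green clones.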